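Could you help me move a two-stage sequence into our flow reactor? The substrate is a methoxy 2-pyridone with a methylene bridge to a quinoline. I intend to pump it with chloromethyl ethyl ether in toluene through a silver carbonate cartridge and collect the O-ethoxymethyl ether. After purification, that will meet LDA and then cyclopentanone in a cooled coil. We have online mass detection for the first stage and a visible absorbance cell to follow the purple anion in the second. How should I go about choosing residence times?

Replace the silver cartridge and toluene with diisopropylethylamine in DMF before you tune any timing. Your design suits ordinary alkyl halides, but with chloromethyl ethyl ether, silver carbonate can put the group entirely on a methoxy pyridone's nitrogen. Low solvent polarity pushes the same way. The amine in DMF can instead give around four times as much O-ether as N-isomer.

Neither detector would warn you. The isomers weigh the same, and the N-isomer can form a purple anion that does not add to the ketone. You could optimise both signals and collect no alcohol. I would proceed as follows.

1. Make a reference sample in a flask. To the pyridone at about 0.3 M in dry DMF, add 2 equivalents of the amine and then 3 equivalents of chloromethyl ethyl ether. Allow about 3 hours at room temperature. The reagent is a volatile carcinogen, so keep the flask, and later the pumps and waste, in a hood.

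2. Quench with water, extract with ethyl acetate and determine the crude isomer ratio by NMR. Purify on silica, starting at 9:1 hexanes/ethyl acetate.

3. Assign each fraction by its acetal carbon, looking for about 91 ppm for oxygen attachment and 71–78 ppm for nitrogen. Confirm the latter by HMBC correlations to both ring carbons adjoining nitrogen. A proton singlet around 5.7 ppm fits either.

4. If too little O-ether forms, screen solvent polarity first, then consider protecting an earlier intermediate. The selectivity precedent is slim and its cause unsettled, so trust your own crude ratio.

5. Test the pure O-ether in batch with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, followed by cyclopentanone for 5 hours.

6. Once that gives adduct, transfer to flow. Choose the first residence time by NMR yield of O-ether and the second by the amount of alcohol in quenched samples.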